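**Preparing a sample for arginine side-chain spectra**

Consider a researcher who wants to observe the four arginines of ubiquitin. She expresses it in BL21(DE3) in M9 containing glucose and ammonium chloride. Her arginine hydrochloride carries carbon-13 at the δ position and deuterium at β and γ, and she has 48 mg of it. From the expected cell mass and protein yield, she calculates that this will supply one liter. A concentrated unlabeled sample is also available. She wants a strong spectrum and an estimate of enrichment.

Her vial contains 40 mg of free arginine, and she should use it in no more than 500 mL. Although arginine inhibits its own synthesis, good labeling takes about twice what a biomass calculation predicts. Incorporation is a sigmoidal function of dose, staying low to about 40 mg/L before climbing above 85% at 80–120 mg/L. A full liter would give more protein but less total label in it. Diversion into polyamines may explain the shortfall, but this is unproven.

1. Set the volume to give 80 mg/L of free arginine (about 0.45 mM), or 100–120 mg/L for more margin. Here that means 500 mL, or 400 mL for 100 mg/L.
2. Allow 1.2 mg of hydrochloride per milligram of free arginine. A trifluoroacetate salt should first be converted by cation exchange, with dilute ammonia as eluent.
3. Add the label when the OD600 is about 0.6. Induce after 30 minutes, express for about three hours at 37 °C, and purify.
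4. Acquire 1H–13C HSQC spectra of both samples.
5. Average the labeled-to-reference height ratios of the natural-abundance methyl peaks. This factor, s, corrects for concentration and scan count.
6. Obtain the corresponding ratio, R, for each Cδ–Hδ peak, near 43.5 and 3.1 ppm. Deuteration shifts the labeled peaks by about −0.2 ppm in carbon. Omit reference peaks close to the noise.
7. Average 0.011 × R/s across residues, 0.011 being the natural abundance of carbon-13. The answer is approximate, since deuteration narrows lines and can inflate heights.

The doses have a narrow evidence base, and results from other laboratories are mixed, so do not skip the measurement. For other strains, denser cultures, longer inductions or D2O, test small cultures across 40–160 mg/L, fit a sigmoid and use the lowest plateau dose. The threshold should not be assumed for auxotrophs, cell-free systems or eukaryotes. Spermidine or ornithine may help at low doses, but neither justifies using less label without a test.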